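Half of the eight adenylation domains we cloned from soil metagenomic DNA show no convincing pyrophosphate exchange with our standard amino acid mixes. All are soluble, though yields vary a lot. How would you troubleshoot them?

My first suspects are a missing MbtH-like partner and substrates that aren't in your mixes. Four working out of eight is respectable for metagenomic domains, and those four show that the assay itself is sound. I'd work in this order:

1. Retest at a higher, matched concentration. Variable yields often mean variable purity, so check on a gel and use 1 to 5 µM enzyme for 30 minutes and two hours at 25 °C. Include no-amino-acid blanks and a working domain. A high blank can mean copurified substrate, which gel filtration should reduce.

2. Supply an MbtH-like protein. Many bacterial A domains are soluble but inactive without one, and poor yield is a hint. Use the cluster's own if you have flanking sequence, or try a couple from related organisms. Coexpression is generally more reliable than adding it afterwards.

3. Widen the substrates. Run specificity predictions and inspect neighbouring genes, then test candidates singly or in small pools at 1 to 5 mM. Ornithine, diaminobutyrate, beta-alanine, pipecolate and hydroxyphenylglycine are good additions. If the conserved aspartate that binds the alpha-amino group is missing, try aryl, hydroxy and keto acids.

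4. Change the readout before redesigning anything. Exchange needs adenylation to run backwards, so a functional domain can be silent, though how often is unclear. Rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction. Incubate 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM magnesium chloride and 150 mM hydroxylamine at pH 8 and 30 °C for 16 hours. Add acidic ferric chloride, spin and read at 540 nm against no-enzyme and no-substrate controls. Hydroxylamine-coupled pyrophosphate release or carrier loading by MS also works.

5. Check the constructs and folding. Align them with your active domains, looking for cloning mutations and a clipped C-terminal subdomain, especially the catalytic A10 lysine. Protein in the SEC void volume is soluble aggregate, so try expression at 16 to 18 °C, longer boundaries, or the A-T or C-A-T construct.

For the quickest sorting, do the alignments and SEC first, then screen each domain against the expanded pools with and without an MbtH-like protein. Spike each inactive prep into a working reaction as well, to reveal pyrophosphatase or ATPase contamination. If a domain is still silent in both assays after one redesign, I'd order a close homologue from a complete cluster.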